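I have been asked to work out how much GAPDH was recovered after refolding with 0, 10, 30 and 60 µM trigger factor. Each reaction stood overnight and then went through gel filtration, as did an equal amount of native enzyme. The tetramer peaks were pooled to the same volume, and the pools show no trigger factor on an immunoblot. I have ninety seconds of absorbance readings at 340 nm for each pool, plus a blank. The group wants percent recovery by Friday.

I first need to decide whether ninety seconds is enough. It would be too short if these aliquots had come straight from the refolding tubes. Trigger factor can hold nearly folded subunits and keep rebinding them in the cuvette, which delays their assembly into active tetramers. Early slopes then miss more of the recoverable enzyme as the chaperone concentration rises. In that case I would record well past the lag, which can last ten minutes or more, and fit the steepest linear segment.

These aliquots, however, come from tetramer pools with no detectable trigger factor. The enzyme has already assembled, and the chaperone that could delay it has been removed. Initial rates are the right measurement.

I will fit the opening linear portion of each trace and calculate recovery as 100 × (sample slope − blank slope)/(native slope − blank slope). Because the native control went through the same column, it allows for ordinary handling losses. I will label the results as active tetramer recovered after gel filtration and send them on.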